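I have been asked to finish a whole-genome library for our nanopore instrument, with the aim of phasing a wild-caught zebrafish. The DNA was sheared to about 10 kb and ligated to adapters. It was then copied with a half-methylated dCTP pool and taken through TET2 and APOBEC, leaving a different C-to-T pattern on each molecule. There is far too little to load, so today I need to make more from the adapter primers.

My first instinct is ordinary long-range PCR, since the marking is finished. But enzymatically converted molecules of this length may barely amplify with standard dNTPs, whichever sequencer comes afterward. Supplying 5-methyl-dCTP again during PCR can rescue them. It goes in opposite G, so my patterns will be unchanged. The benefit is unproven for whole-genome libraries, which makes a paired pilot necessary.

1. I will confirm that the adapter primer sites are protected or convert predictably, and choose a long-range polymerase that tolerates uracil and incorporates the methylated nucleotide.
2. My 50 µl reaction will contain library, enzyme, 1× buffer, about 2 mM total magnesium, and each primer at 0.3 µM. I will add dATP, dGTP and dTTP at 200 µM each, **dCTP at 100 µM, and 5-methyl-dCTP at 100 µM**. That ratio is just a starting point. The control gets 200 µM plain dCTP instead.
3. I will heat to 94 °C for two minutes, then repeat 94 °C for 15 seconds, annealing for 30 seconds, and 65–68 °C for 10–15 minutes. Methylated products might need stronger denaturation.
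4. I will run aliquots from cycles 15 to 30 on a gel and keep the lowest cycle number giving enough DNA near 10 kb. A short smear does not count. If yield disappoints, I will change the methylated share first and the extension temperature second.
5. Because artificial methylation may disturb nanopore basecalling, I will test a small portion before committing the library. Unconverted DNA will supply the original bases.
6. In the reads, I will look for roughly 40–60% cytosine conversion, count distinct patterns per locus, and flag haplotype switches as possible chimeras. Each template carries around seven substitutions per 10 kb, so I want at least ten per haplotype for a consensus.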